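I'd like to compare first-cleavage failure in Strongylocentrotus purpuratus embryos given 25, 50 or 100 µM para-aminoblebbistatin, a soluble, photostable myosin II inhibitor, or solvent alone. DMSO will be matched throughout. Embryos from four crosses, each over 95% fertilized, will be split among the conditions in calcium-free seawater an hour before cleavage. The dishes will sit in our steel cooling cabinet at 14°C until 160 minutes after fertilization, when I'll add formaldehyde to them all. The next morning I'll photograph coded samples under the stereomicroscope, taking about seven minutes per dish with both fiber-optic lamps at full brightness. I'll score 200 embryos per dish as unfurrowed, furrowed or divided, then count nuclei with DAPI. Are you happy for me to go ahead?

Let's see what puts an embryo in your failure column. It has to be fertilized, reach mitosis, fail to finish a furrow by 160 minutes, and keep that appearance until you photograph it. Could anything other than myosin inhibition change that count?

Unfertilized eggs could, but they are under 5% and each cross is split across all conditions. Solvent is matched, and treatment starts well after fertilization, with an hour for the drug to enter.

Timing is the next candidate. From general knowledge of this species, first cleavage at 14°C comes at around two hours, so controls should be comfortably through it. A merely delayed embryo could look like one whose furrow failed or regressed, but your DAPI count helps separate them, since two nuclei in an unfurrowed cell show that mitosis finished without division.

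Calcium-free seawater makes me pause, because it weakens the hyaline layer and lets sister blastomeres separate. A loose blastomere might pass for an undivided egg. However, you describe no removal of the fertilization envelope, which keeps sisters together, and a stray would have only half the volume. Cleavage itself does not need external calcium, and the controls share the medium.

Then there are those seven minutes under bright lamps. With living, cold-water embryos I would worry about heating, and with ordinary blebbistatin about blue light inactivating the drug and damaging cells. But yours develop in a cooled steel cabinet with a photostable derivative, and they will have been in formaldehyde overnight before the lamps come on. Illumination cannot then create or reverse a furrow, and the first and last dishes photographed represent the same developmental moment. The derivative's solubility also makes precipitation an unlikely distortion over this range.

Finally, coding protects the judgement between furrowed and divided, and 200 embryos fixes each dish's proportion to within about seven percentage points, with the four crosses providing replication.

None of these gives me a reason to change the design, and I'm confident it measures what you intend. Yes, go ahead as planned.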